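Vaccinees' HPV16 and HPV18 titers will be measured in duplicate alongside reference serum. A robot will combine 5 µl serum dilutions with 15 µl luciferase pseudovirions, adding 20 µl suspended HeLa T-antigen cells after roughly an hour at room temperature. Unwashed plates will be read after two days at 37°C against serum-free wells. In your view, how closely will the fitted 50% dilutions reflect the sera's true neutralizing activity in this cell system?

The fitted 50% dilutions should reflect neutralizing activity in this cell system closely, within the ordinary scatter of a cell-based titration. Differences of several-fold should be meaningful, whereas those below roughly twofold may be noise.

The step worth weighing is the loosely timed hour at room temperature, since dilute antibody might not have finished binding when the cells arrive. For that to distort titers, adding cells would have to end the opportunity for neutralization, and here it does not. The plates are never washed, the 20 µl of cells dilutes the mixture only twofold, and binding continues at 37°C. HPV also enters cells slowly, over many hours, and particles on the cell surface remain accessible to neutralizing antibody for much of that time. High-affinity vaccine antibodies therefore have far longer than the nominal hour to act, and a somewhat shorter or longer pre-incubation should make little difference. The reference serum shares the same schedule, which further limits any effect on comparisons.

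Luciferase at two days reports successful delivery of the reporter plasmid, so its reduction relative to wells without test serum measures the relevant function directly. Robotic dispensing and duplicates limit handling error, and the reference allows comparison between runs. Fit HPV16 and HPV18 separately, and report each against the reference, stating whether the dilutions include the eightfold step from 5 µl to the final 40 µl.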